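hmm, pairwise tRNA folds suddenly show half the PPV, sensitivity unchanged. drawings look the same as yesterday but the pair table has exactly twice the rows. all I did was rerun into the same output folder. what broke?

The rerun almost certainly appended to yesterday's pair table, so every predicted pair is now listed twice. If the scorer counts each correct pair once but divides by the total number of rows, PPV halves while sensitivity stays the same. The drawings look identical because the folds haven't changed.

Rerun into a new, empty folder and score that. The row count and PPV should both return to yesterday's values. To confirm without refolding, run sort on the table and pipe it to uniq -c, which should show every data row twice. If rows carry timestamps or run labels, compare only the sequence ID, partner ID and two positions. You can also rescue the table by deduplicating on those fields, keeping the IDs because different tRNAs share pair coordinates.

If the table doubles again after you delete it from the old folder, the collection step is probably picking up both runs' individual output files through a wildcard. Point it at the current run only.

To stop it recurring, give each run its own folder or open the table in write mode, and have the scorer reject duplicate pairs. Regenerate any summary files in the old folder too, since they may have been appended to as well.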